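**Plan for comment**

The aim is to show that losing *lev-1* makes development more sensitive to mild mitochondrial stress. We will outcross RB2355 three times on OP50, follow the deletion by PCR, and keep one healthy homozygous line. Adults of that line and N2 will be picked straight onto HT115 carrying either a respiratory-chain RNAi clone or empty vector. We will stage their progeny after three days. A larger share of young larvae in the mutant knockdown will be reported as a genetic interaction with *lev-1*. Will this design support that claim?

Outcrossing, genotyping and keeping a healthy line is what most of us would try first, but here it won't support the claim. The line would be chosen on a food that hides this stock's problem.

RB2355 also carries a mutation in the copper importer *chca-1*. Worms lacking that gene are only slightly slow on OP50, but on HT115 they run short of copper and need roughly four days to reach mid-L4 at 20°C, without any RNAi. A CRISPR *lev-1* deletion grows normally there. Three outcrosses may or may not remove the second mutation, and your PCR won't tell you. If it remains, the empty-vector arm will be slow too, and subtracting that baseline won't reveal which mutation interacts with the knockdown.

Please make these changes, of which the first matters most.

1. Choose the line on the assay food. Keep several genotyped outcrossed lines and time egg to mid-L4 beside N2 and the original stock, on both OP50 and the actual empty-vector plates.
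2. Use bleached, washed eggs throughout. Picking adults brings bacteria along, and just 1% OP50 in the HT115 lessens the delay, so an affected line could pass.
3. Include an independent *lev-1* null, which shows what loss of the gene does in another background.
4. Include outcrossed siblings that have lost the deletion. Any delay in those points to the second mutation.
5. To check a slow line for copper shortage, add 10 µM CuCl2 to its HT115 diet. This fully rescues the *chca-1* delay.

Then run the knockdown in a line that retains the deletion and grows normally on pure HT115, with the independent null beside it. Compare each strain with its own empty-vector control. Report an interaction with *lev-1* if both alleles show greater sensitivity than N2 and a wild-type copy reverses it.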